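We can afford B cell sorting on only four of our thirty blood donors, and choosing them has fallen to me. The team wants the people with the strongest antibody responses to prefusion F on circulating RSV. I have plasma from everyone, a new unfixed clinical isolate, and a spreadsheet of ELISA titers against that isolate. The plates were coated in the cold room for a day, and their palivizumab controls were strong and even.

Each titer in this spreadsheet sums the binding of many antibodies to whatever the virions displayed when the plasma went in. Prefusion-specific antibodies contribute only if their target survived coating. Many clinical isolates are less stable at 4 °C than at 20 °C, and a day of cold can strip a sensitive one of much of its prefusion signal. Palivizumab recognizes either conformation, so those good controls cannot reassure me. Taking the top four could mean passing over exactly the donors we want.

I need to check the antigen before naming anyone. Using a fresh aliquot, I will compare 4 °C with 20 °C at time zero, two hours, 12 hours and 24 hours, making sure I cover the original exposure and any chilled purification. At each point, three or more wells get prefusion-specific AM22 and a matching set gets palivizumab. With background removed, these give P and T. I will express P/(P + T) as a proportion of its time-zero value, which tracks retention without counting prefusion molecules. This check matters because isolates vary, and the thin evidence from suspended virus may not carry over to plastic.

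If the cold plates stay near baseline throughout, the existing titers stand. Otherwise I will rerun all thirty plasmas under the condition with the best retention and enough total signal. No single correction factor could rescue the ranking, because donors differ in how much of their antibody needs the prefusion shape.

My starting choice for the rerun is one to two hours in PBS at a controlled 20 °C, followed by blocking and immediate use. Even at 20 °C, waiting costs prefusion F. Both control antibodies will go on each plate.

Then I can shortlist donors, confirm prefusion specificity separately because virions carry other antigens, and book the four sorts.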